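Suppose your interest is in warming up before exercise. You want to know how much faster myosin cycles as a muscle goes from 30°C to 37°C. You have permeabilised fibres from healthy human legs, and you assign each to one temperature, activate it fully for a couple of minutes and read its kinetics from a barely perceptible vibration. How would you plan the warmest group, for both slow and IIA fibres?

A fibre's survival in the warmth appears to depend on how you hold and move it. If you went by reputation, you would abandon the warm IIA group or heavily oversample it. Instead, fix both ends with glutaraldehyde, contract the fibre once at 15°C, warm it relaxed and oscillate by just 0.05% of its length. Expect about nineteen in twenty of either type to last three minutes at 37°C. For twenty usable fibres, test 22 or 23 per type. This rests on one laboratory's work, so count how many of yours lose over 10% of their tension.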